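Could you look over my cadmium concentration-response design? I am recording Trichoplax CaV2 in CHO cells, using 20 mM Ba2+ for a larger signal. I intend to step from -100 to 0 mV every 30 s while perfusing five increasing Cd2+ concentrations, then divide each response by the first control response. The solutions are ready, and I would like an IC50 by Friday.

Change the waveform before adding any cadmium. Repeated pulses alone reduce Ba2+ current through this channel, and spacing them 60 s apart does not prevent it. Since your highest concentrations come last, you would count that loss as block and make cadmium seem too potent.

1. After a brief baseline at -100 mV, apply -200 mV for 50 ms, then jump directly to 0 mV for about 200 ms. This prepulse stops the decay. Keep your 30 s rests.
2. In blocker-free Ba2+, compare repeated responses with and without the prepulse. Require steady peaks with it for as long as a full experiment would take. If they still sink, investigate other causes, such as ordinary rundown.
3. Include the prepulse in every control, cadmium and washout sweep, and monitor leak for seal damage.
4. Divide each settled response by the stable control mean, and fit the IC50.

Report the waveform with your value. Cadmium block can depend on voltage, so compare potencies only between recordings made with the same prepulse.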